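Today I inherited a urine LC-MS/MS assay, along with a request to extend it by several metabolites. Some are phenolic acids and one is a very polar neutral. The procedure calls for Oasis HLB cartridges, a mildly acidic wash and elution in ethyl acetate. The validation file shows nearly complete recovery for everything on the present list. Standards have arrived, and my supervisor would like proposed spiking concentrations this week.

First I must run the whole extended list on two different sorbents. With this wash and eluent, HLB can return only a tenth or so of a phenolic acid that Bond Elut Plexa returns in full. My polar neutral could go the opposite way. The old validation can't tell me, and the pattern is too thinly documented to choose by structure.

For each cartridge type I'll use pooled urine to make blanks and two sets of three, one spiked before extraction and one after. The ratio of their areas, before over after, times 100 is my percent recovery. Anything native to the pool needs a labeled analog.

Where recovery is poor, I'll look in the load effluent and wash for breakthrough, and in a follow-up methanol elution for material left behind. Then I'll change sorbent or eluent, giving any remaining stragglers their own labeled standards.

Concentrations come last. I'll base them on recovery times matrix factor (after-spike area over solvent area), checked in dilute and concentrated urine, and confirm precision at the bottom level.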